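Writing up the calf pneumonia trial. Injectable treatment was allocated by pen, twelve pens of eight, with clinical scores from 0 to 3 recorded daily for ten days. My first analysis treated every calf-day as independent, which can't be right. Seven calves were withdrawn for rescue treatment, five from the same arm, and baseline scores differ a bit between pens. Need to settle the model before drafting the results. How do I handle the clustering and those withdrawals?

Use a cumulative logit mixed model, with treatment, day, their interaction and baseline score as fixed effects, and random intercepts for pen and calf within pen. That respects the ordinal scores, clustering and baseline differences. In R, clmm in the ordinal package will fit it. Add a calf-level slope for day if the data support it, check proportional odds, and choose one primary contrast, following the protocol if it names one.

Your replication is twelve pens, so default p-values will be optimistic. Back them up with a permutation test that reallocates whole pens. If the model won't converge, compare pen mean scores adjusted for pen baseline, which leaves nine residual degrees of freedom with two arms.

Keep all seven rescued calves in their allocated arms. Rescue signals treatment failure, so dropping them would flatter the arm that lost five. Unless the protocol says otherwise, I'd use observed scores until rescue and assign 3 thereafter, defining that category as "severe or rescued". As a sensitivity analysis, treat scores after rescue as missing, then impute progressively worse values to see whether the conclusion changes.

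Report the odds ratio with its confidence interval, daily predicted probabilities of scoring 2 or more, and rescue numbers and timing by arm. State in the methods that this model was chosen after an initial analysis.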